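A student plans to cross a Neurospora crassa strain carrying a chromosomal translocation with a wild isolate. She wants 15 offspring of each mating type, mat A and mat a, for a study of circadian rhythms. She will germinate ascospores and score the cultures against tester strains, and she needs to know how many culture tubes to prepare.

Can she rely on 1:1?

Not without checking. Trichoderma reesei RutC30 × A2 yields only about one quarter MAT1-2. Her ratio is unknown, and a rearranged parent justifies measuring it.

What should she measure?

She should pick every germinating spore from a few plates and type about 100, plus both parents.

How does that determine the tube count?

She takes the rarer type's fraction if its 95% binomial interval excludes 50%, and otherwise the interval's lower limit. She divides 15 by that value and adds tubes for sampling variation.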